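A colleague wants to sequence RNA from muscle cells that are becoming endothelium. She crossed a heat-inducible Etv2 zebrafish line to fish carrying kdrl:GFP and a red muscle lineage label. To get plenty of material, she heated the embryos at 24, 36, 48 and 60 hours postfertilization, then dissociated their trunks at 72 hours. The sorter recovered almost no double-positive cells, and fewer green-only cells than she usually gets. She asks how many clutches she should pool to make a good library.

Do not scale up from this yield, because the schedule has probably removed the cells she wants. Etv2 normally peaks at specification and then falls. One shock should leave plenty of ectopic kdrl:GFP cells, whereas four at 12-hour intervals leave essentially none, even though kdrl is a direct target. The induced transcript outlasts that interval, so her embryos had something close to sustained exposure. The shortage of green-only cells suggests that native vessels suffered too. Pooling could give her a library that mainly describes injury.

She should rebuild the collection in this order.

1. Split a clutch into groups receiving one, two or four shocks, each for 30 minutes at 38.5°C. Start all groups at 24 hours and space repeats by 12 hours. Heat siblings lacking inducible Etv2 alongside each group.

2. Check the timing in spare embryos by varying the age at a single shock. Fibers should respond at about 22 to 30 hours. The protein should fade around 8 hours after heating, as GFP appears.

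3. Image every group at 72 hours before dissociating anything. Count green fibers, inspect the intersomitic vessels, and note cardiac edema.

4. Where signal disappears, follow individual cells, stain for apoptosis, and look again after a longer recovery. The evidence for this loss is qualitative and its mechanism is unsettled, so she should not assume that the cells died.

5. Use the lineage label and a perfusion tracer to confirm conversion. Only a small minority of green fibers will join working vessels, so the sorted sample will include partly converted cells.

6. Run a trial sort with the best schedule, probably the single shock. Divide the cells required per library by the viable double-positive cells recovered per embryo to obtain the number of embryos per replicate.

If she later makes a human comparison sample, she should choose its schedule separately. Cultured human cells can convert under several days of continuous ETV2, which she should try with and without withdrawal.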